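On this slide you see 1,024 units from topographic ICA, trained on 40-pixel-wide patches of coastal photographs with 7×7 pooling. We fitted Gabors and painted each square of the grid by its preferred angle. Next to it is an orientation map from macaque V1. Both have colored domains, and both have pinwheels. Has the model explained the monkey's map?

Ask what the axes mean. Walk across the monkey's cortex and you move steadily through the visual field. Walk across this grid and you do so only briefly, before jumping elsewhere. This red island and that distant green one may be watching the same spot.

So we move every unit to its fitted center, keeping its color and smoothing nothing. We omit fits with mean absolute error beyond 12.5% of the filter's range. You should expect confetti.

To check your eyes, cut orientation into four, five and then six equal classes. Lay about as many equal boxes over the image as a class has members. With B boxes, each holding a fraction p, add up p log(pB), skipping empty ones. Do likewise for 10,000 uniform random sets of that size. An unremarkable score reveals no domains, and one in the bottom 5% indicates the opposite of clustering. A large score remains ambiguous until you shuffle the colors among the centers.

The evidence for expecting confetti rests on one image database, without matching tests in animals, so run this on your own model. And don't call a failure rodent-like, because rodent cortex lacks the domains on this grid.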